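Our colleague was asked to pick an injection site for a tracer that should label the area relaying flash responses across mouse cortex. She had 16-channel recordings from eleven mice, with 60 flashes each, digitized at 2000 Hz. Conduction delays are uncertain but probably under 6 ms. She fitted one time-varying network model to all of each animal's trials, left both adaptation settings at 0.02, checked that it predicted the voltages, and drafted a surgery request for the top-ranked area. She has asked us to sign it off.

The site should be recalculated before surgery. Fast sampling demands many lags, and a General Linear Kalman Filter fitted jointly at these settings adapts so quickly that it can turn noise into connections, obscuring the real driver. Her prediction check offers no protection, since a wrong network can reproduce voltages very well.

First, keep 2000 Hz and fit the flashes individually. Averaging the resulting networks suppresses spurious links, and sixty trials should be ample because gains tend to flatten at around twenty.

Second, multiply the longest delay by the sampling rate to get twelve lags. If information criteria disagree, lean slightly higher.

Third, set both constants, for noise covariance updating and coefficient drift, between 0.02 and 0.05.

Fourth, run the filter through every epoch and transform its lag coefficients into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The squared partial directed coherence from j to k is |A_kj|² / Σ_m |A_km|². Average it over flashes and the band of interest, then total each area's outflow to the others.

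Fifth, test the network itself. Primary visual cortex should lead the earliest response, so subtract the runner-up's outflow from its outflow at its peak and bootstrap that difference across mice. The 95% interval should lie above zero. Check that expected targets receive more than equally distant control electrodes, and that latency is physiologically plausible, remembering that separate fits peak late.

Finally, repeat with neighboring orders and constants. These settings rest on limited evidence, so approve the injection only if the same area keeps winning.

Joint fitting would be worth revisiting if precise timing became essential and the delays were established. She could then downsample to 500 Hz with antialiasing and use three lags with constants of 0.02–0.05, at the risk of losing brief interactions. Constants near 0.001 at the full rate are less tested and give up the speed advantage.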